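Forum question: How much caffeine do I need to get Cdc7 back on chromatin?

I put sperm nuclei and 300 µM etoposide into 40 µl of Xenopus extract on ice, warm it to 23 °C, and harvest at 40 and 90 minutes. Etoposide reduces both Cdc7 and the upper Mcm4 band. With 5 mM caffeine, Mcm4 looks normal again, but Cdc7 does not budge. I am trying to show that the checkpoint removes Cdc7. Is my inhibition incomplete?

Most people would raise the caffeine dose first, but your Mcm4 rescue suggests that it is already working. Change when you add etoposide instead.

Topoisomerase II loads rapidly as sperm decondense, and etoposide holds it there. The nuclei remain small and recruit less Cdc7, probably through poor assembly and import. Blocking the checkpoint will not fix that.

Warm the sperm and extract without etoposide, look for formed nuclei at around 30 minutes, and dose then. Since labs have had mixed results, run 0- and 15-minute additions alongside, each with and without caffeine. Keep your harvest times, counted from the start of incubation. Check nuclear size, topoisomerase II and Cdc7, and confirm checkpoint activation independently.

For Mcm4, split the band into equal upper and lower halves and calculate 100 × upper signal / total signal. Expect a value near the control after late dosing, because Cdc7 normally outruns the phosphatase that the checkpoint recruits. Your current Mcm4 loss probably takes both that phosphatase and the Cdc7 shortage, so it does not show that the checkpoint removes Cdc7.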